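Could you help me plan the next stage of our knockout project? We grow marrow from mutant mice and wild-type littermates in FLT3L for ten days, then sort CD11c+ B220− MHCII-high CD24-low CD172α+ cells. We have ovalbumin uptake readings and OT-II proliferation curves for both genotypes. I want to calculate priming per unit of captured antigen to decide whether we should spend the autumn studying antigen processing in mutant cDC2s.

Most people would start by dividing proliferation by mean ovalbumin fluorescence. Here, however, the numerator comes mainly from cDC2s, while the denominator may come mainly from CD115+ CX3CR1+ DC-lineage precursors. These antigen-hungry, poorly priming cells can account for half your sort. A mutation that merely increases their share would resemble a processing defect.

1. Stain fresh cultures cold, adding CD115, CX3CR1 and CD83, with fluorescence-minus-one controls.
2. Within your gate, define cDC2s as live, single CD115− CX3CR1− cells. Separate CD83+ mature from CD83− immature cells, and retain the double positives.
3. Count all three subsets in both genotypes. My estimate rests on one laboratory's C57BL/6 cultures and may not fit your line.
4. Remeasure each subset's uptake over one hour at 37°C and 4°C.
5. Give cultures 100 µg/mL ovalbumin for 30 minutes, wash and sort. Titrate each fraction against 25,000 naive OT-II cells for three to five days, tracking survival.

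Processing deserves investigation if maturity-matched cDC2s prime differently despite similar uptake and survival. If only the frequencies differ, investigate development first.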